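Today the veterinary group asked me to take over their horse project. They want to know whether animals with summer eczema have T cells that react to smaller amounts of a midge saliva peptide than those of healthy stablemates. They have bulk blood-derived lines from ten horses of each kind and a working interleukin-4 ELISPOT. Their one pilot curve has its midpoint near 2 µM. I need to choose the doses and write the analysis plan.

Reacting to small amounts could be the work of just a few clones in each horse. Suppose they provide 15% of the spots and are far more sensitive than the others. A 2 µM midpoint would then move to about 1.4 µM, which I could easily lose in variation between animals. Their clearest trace would be spots persisting at doses that the majority ignores.

That tells me where to spend wells. I will take half-log steps from 10 µM to 10 nM, then whole logs to 10 pM. Duplicates of 30,000 cells and four blanks seem a reasonable start, with every line at its first doubling and specific-cell frequencies checked for similarity.

Each horse's score will be the bottom of its uninterrupted run of positive doses, where positive means twice the blank before subtraction and five spots above it. Scores go into a Mann–Whitney test, with off-scale horses tied. EC50 becomes secondary.

Could allergic horses score lower merely by responding more strongly? Yes, so I must compare blanks and see the tail on curves rescaled to equal height. I know of no validation in horses, so I will also retest a subset.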